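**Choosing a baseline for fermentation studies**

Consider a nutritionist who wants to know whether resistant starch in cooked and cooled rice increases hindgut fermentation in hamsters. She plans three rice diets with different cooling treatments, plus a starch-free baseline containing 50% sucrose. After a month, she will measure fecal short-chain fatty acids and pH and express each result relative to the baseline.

A baseline is useful only if animals remain healthy on it. Beagles given a starch-free diet of about 45% dextrose develop diarrhea, with higher fecal pH and far less short-chain fatty acid than on corn. Whether those shifts stem from the diarrhea, as seems plausible, or from missing fermentable material, the comparison cannot isolate resistant starch.

Sucrose in hamsters need not behave the same way, and even the canine results depend on the laboratory. Both tolerance and the starch effect must therefore be established locally.

Feed the baseline to a few animals for up to two weeks. Compare stool consistency, fecal dry matter, intake and weight with those on ordinary chow, stopping for recurrent loose stools or declining intake and weight. Pregelatinized starch is a candidate replacement for a sugar that fails, and needs the same trial run. In the main experiment, assay the diets as fed, continue monitoring and compare all pairs.

The nutritionist should retain her sucrose diet if it passes, and otherwise reformulate before the month begins.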